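Walking tests are meant to tell researchers how well a mouse's spinal cord has survived an injury. But walking takes chemical encouragement as well as wiring. Mice without the protein alpha-synuclein can score worse with more fibres intact, probably because they lack sufficient dopamine signalling to use them.

Rapid antibiotic tests have their own go-between, a dye that enters damaged bacteria. When an enhancer is added, ampicillin can make resistant cells register as dead, perhaps by loosening their walls without killing them. In both tests, the thing being studied apparently influences the messenger.

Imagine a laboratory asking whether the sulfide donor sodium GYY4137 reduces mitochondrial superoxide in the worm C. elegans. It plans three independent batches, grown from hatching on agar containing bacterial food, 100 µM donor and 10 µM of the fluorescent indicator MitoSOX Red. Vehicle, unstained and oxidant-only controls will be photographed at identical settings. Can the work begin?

Once again the messenger is exposed to the intervention, so the message could change on its own. Superoxide is the hidden quantity, like surviving fibres or living bacteria, and the glow is its proxy. If the donor silenced the indicator, it would look like a superb antioxidant. None of the controls would object, since none combines donor and dye.

The plan needs revising, because at these doses GYY4137 can quench MitoSOX on the plate, leaving barely visible worms. The evidence is modest, and the chemistry has not been worked out.

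Happily, this suspicion, unlike the other two, can be examined without the organism. Compare dye with and without donor on plates, and also in buffer that generates superoxide, since unoxidized dye is dim. Then trial a two-stage procedure: grow worms without dye, wash them three times in M9 buffer, and stain in darkness on donor-free plates with 10 µM MitoSOX. Keep staining short, as a real benefit may fade once the donor is withdrawn.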